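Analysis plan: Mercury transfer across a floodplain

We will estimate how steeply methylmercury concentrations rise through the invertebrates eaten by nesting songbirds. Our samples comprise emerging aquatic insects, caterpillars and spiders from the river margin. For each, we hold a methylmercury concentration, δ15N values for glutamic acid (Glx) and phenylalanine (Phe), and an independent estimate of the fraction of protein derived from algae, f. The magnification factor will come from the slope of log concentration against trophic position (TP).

A quick fit would probably exaggerate magnification by plotting spiders about 0.75 levels too low. Their Glx−Phe enrichment over prey appears to be near 1.9‰, against the 7.6‰ normally assumed. We will therefore count their step separately:

Spider TP = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89) / 7.64

Here, β = 3.4f − 8.4(1 − f). Insects will retain TP = 1 + (δ15N_Glx − δ15N_Phe − β) / 7.64. Because the spider term is poorly constrained, we will refit the slope while varying it with a standard deviation of 1.39‰.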